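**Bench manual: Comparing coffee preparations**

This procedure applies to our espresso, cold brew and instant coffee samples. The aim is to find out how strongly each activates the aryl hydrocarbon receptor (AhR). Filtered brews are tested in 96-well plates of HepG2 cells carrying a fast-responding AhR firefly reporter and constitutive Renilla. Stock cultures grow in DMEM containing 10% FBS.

1. Seed the previous day in the usual medium to let the monolayer settle.
2. **Replace that medium for dosing.** Even light-protected DMEM can generate a background some hundreds of times that of PBS, masking the coffee's effect. FBS quenches it unevenly, which spoils comparisons across days. Aspirate, wash once, and add 100 µL of warm calcium- and magnesium-free PBS containing the brew.
3. Begin at 10% coffee and pilot lower doses, because toxicity or saturation obscures differences.
4. Include water-matched vehicle and an established agonist. Run everything in triplicate, with and without 10 µM CH-223191, to test receptor dependence.
5. **Prepare a companion plate in pure adult human serum.** Its baseline is also low, but an agonist that leads in PBS can trail in serum.
6. Allow four hours at 37°C. Look for lifting before lysis, as cells grip poorly without calcium.
7. Compute firefly/Renilla to correct for cell number, then divide by the same fluid's vehicle average. Present the fluids separately.

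How finely this assay separates similar brews is unknown, so see whether small differences survive repetition on other days.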